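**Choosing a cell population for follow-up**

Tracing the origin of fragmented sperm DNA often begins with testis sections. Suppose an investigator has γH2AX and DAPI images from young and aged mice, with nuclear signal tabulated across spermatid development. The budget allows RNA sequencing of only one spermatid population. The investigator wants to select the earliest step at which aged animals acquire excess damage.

The choice depends on whether the earliest excess really lies in chromatin. The acrosome grows and spreads over the nucleus during these same steps, and anti-γH2AX may cross-react with it. If so, unequal staging or acrosome shape could direct sequencing toward the wrong cells. Support for this cross-reaction is slight, its effect is unmeasured, and laboratories disagree on whether round spermatids show the signal. A local check is therefore required. No-primary controls cannot display the primary antibody's off-target binding, and sex bodies establish only on-target binding.

**Locate the signal.** Combine γH2AX and DAPI with an acrosome label, such as peanut agglutinin near 5 µg/mL. Record well-separated dyes sequentially, with single-stain controls, in confocal stacks spaced at about 0.3 µm. Use optical sections and orthogonal views, since flattening merges the compartments. In normal testis, list the stages at which γH2AX follows the acrosomal granule, cap or ridge.

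**Define the region.** For listed stages, the region equals the DAPI mask minus the dilated acrosome mask. Measured blur sets the dilation, which is largest axially. For all other stages, the region is the complete DAPI mask.

**Score each step.** A positive round spermatid must have a focus inside the region. A provisional criterion is twice nucleoplasmic background in two planes, calibrated with unexposed and irradiated tissue. Cells with inseparable signals are unscorable. Elongating spermatids are measured by mean regional intensity after background subtraction. Their physiological γH2AX at roughly steps 9–12 makes it essential to compare ages within each step.

**Select the population.** Where masking was applied, examine per-mouse values with absent, standard and widened masks, and report excluded volume and unscorable cells by age. An early excess that masking erases may reflect the acrosome. Choose the earliest step whose excess withstands these checks and is corroborated by both an independent γH2AX antibody and a direct assay such as TUNEL.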